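To rate magnetic nanoparticles as heaters, chemists divide heat output by particle mass, often obtained from an iron assay. But the warm citric acid used to stabilise the particles can eat into them, releasing iron that registers in the assay and hardly heats. The mass comes out too high, and the particles look feeble.

In general, a method that responds to several things credits them all to whichever one the analyst had in mind.

Exercise.

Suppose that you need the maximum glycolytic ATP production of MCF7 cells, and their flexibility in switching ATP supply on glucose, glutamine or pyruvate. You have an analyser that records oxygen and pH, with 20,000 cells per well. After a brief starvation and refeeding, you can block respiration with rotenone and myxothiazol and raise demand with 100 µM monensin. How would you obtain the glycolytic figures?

Solution. A pH sensor is as undiscriminating as the iron assay, so any unrecognised contribution will swell the estimate. Acidification corresponds to total iron, and glycolytic acid to intact particles. Blocking respiration removes respiratory CO₂, but does not prove that the remainder is glycolysis. Capacity could be inflated, and cells without sugar credited with flexibility that they lack.

Such cells can indeed show 15–18% of the glucose capacity despite the standard corrections. Unlike the surplus iron, this floor has no established source, so subtracting it is only a sensitivity test.

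Give glutamine-only and pyruvate-only wells the same starvation, injections and timing as glucose wells. Subtract cell-free blanks, divide by each medium's buffering power, convert at one ATP per proton, and normalise to protein. Report the glucose value G, each apparent sugar-free capacity B, and B/G. Then calculate capacity and flexibility with and without B, keeping the conclusions that hold both ways.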